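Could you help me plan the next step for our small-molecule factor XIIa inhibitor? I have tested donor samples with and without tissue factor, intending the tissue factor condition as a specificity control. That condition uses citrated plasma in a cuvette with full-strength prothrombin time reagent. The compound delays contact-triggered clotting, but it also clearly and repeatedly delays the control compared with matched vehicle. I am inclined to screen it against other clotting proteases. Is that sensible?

Yes, go ahead. Inhibition despite tissue factor can be on-target when whole blood flows briefly at arterial shear over a modest immobilised coating. Even there, laboratories disagree, so you would check with a reference inhibitor.

Your control, however, is static plasma with prothrombin time reagent, whose excess tissue factor makes factor XIIa dispensable. The delay therefore points to another activity. Run concentration-response assays against thrombin, factor Xa and factor VIIa/tissue factor, and compare these potencies with that against factor XIIa. Include corn trypsin inhibitor in a repeat prothrombin time, which it should leave essentially unchanged.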